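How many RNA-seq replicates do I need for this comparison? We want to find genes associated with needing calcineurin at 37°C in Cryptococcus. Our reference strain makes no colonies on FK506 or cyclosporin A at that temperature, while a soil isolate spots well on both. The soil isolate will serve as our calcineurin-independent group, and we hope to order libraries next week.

Your "independent" group is defined entirely by growth on inhibitor plates, and replication cannot repair a wrong label. Although the drugs act through different proteins, FKBP12 and cyclophilin A, both may inhibit incompletely in the soil isolate while stopping your reference. Deletion will probably damage it more, and you could be sequencing two dependent strains.

Before ordering, get two independent catalytic subunit deletions in each background, ideally with native-locus complements. Spot fivefold dilutions beside the parents on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A for 48 hours at 24°C and 37°C. The untreated mutant's deficit against its untreated parent, beyond any at 24°C, gives dependence. If the drugged parent outgrows that mutant, your screen probably left calcineurin active.

Should the soil mutant still beat the reference mutant, hold off until you have triplicate shaken curves at both temperatures, running up to 96 hours. An agar advantage can disappear there. This pattern is only sparsely documented, so your contrast may survive, but sequence it only if the mutants differ in liquid too.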